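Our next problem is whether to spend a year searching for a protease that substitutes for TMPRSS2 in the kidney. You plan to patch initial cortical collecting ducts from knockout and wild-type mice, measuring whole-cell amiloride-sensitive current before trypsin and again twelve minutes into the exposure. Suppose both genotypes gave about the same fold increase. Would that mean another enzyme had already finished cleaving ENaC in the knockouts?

It would not, because you could have missed a large knockout response. With 20 µg/ml trypsin, responding currents usually crest within 3–5 minutes and then fall. This segment also gains current without enzyme, so your late ratio mixes faded activation with drift.

Follow a few treated and mock cells of each genotype to confirm the timing. Then, switching amiloride on and off, express the sensitive current at one early time, normally +3 minutes, relative to −1 minute. Subtract each genotype's mean time-matched mock ratio. Base your decision about the search on those corrected values.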